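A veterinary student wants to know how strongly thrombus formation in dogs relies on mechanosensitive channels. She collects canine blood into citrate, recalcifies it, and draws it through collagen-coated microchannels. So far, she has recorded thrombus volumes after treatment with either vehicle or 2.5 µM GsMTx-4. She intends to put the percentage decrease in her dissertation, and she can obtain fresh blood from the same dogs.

**1. Why might that percentage give the wrong answer?**

In human platelets, this concentration of GsMTx-4 weakens calcium responses through P2X1, an ATP-gated channel, by roughly 40%. Blood ectonucleotidases preserve P2X1 activity, and blocking the channel completely shrinks thrombi by around a third. Some of her decrease could therefore come from P2X1 inhibition. These sizes rest on limited evidence and may differ in dogs, so she should check the drugs on canine platelets.

**2. Which experiments should she run?**

She should load washed platelets with Fura-2, supplying external calcium and 0.32 U/mL apyrase to keep P2X1 responsive. She must see a response to 10 µM α,β-methylene ATP and verify that the antagonist NF449 eliminates it at 1 µM. The same assay will show how much her GsMTx-4 dose affects P2X1.

Next, she should divide each dog's blood into four portions with equal solvent: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), and the combination (NG). Thirty seconds of peptide pretreatment is a reasonable starting point. She then perfuses each portion and measures thrombus volume. The decisive comparison is NG against N, because neither has working P2X1.

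To check shear dependence, she should also test collagen-induced aggregation in stirred suspensions, which GsMTx-4 should leave intact.

**3. How should she calculate and interpret the result?**

For each dog, 100 × (1 − NG/N) gives the percentage lost to GsMTx-4 under P2X1 blockade, while 100 × (N − NG)/C expresses that loss relative to untreated volume. She should report both and state their denominators. Their gaps from her original percentage do not purely measure off-target action, since pathways overlap and NF449 leaves less thrombus to inhibit.

If N equals C, she should investigate desensitised P2X1 or failed antagonism, especially because her blood is citrated and the expected sizes apply to PPACK. If NG is smaller than N, she has a P2X1-independent, GsMTx-4-sensitive component. Assigning it to Piezo1 requires genetic evidence.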